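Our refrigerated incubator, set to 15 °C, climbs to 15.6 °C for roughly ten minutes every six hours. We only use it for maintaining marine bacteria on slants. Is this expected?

Yes, that's almost certainly the automatic defrost cycle. Many refrigerated incubators pause cooling or briefly warm the coil on a timer, and a small rise every six hours fits that well. The manual should confirm the interval.

Your slants won't mind an extra 0.6 °C for ten minutes. The sensor reads air temperature, and agar inside a tube warms more slowly, so the cultures see even less of a change. Leave the defrost enabled, since it keeps the coil from icing up.

If you need a record, put a logger probe in a tube of water beside the slants, which shows what they actually experience. If the rise triggers an alarm, limits of 2 °C either side with a delay of 20 to 30 minutes are reasonable. It would only need attention if the peaks became steadily higher or longer, or the temperature stopped returning to 15 °C.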